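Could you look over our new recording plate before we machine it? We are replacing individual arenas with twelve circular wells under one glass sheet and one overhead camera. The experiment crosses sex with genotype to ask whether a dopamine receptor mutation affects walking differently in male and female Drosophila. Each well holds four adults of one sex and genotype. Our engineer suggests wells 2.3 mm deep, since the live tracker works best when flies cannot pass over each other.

Machine the wells to leave 3 mm beneath the glass. A shared depth does not guarantee a fair comparison. Going down to 2 mm alters walking in both sexes, and nearly one and a half times as strongly in females. If the mutation changes size or the response to confinement, that could enter your sex-by-genotype interaction. Nothing establishes that 2.3 mm avoids this.

Deal with tracking errors afterwards. Average the four flies and count each well's recording as one observation, allowing for plate run in the model. Swaps then stay within one experimental group and usually change its mean little. Correct several recordings by hand to confirm this for your measures.

Next, plot occupancy against distance from the wall and draw a boundary where the outer peak ends. Analyse both zones, because a central effect can vanish in a whole-well mean. Keep four flies in every well and use even visible light.

The support for 3 mm is limited to one strain and two heights. If your mutants are unusually large, pilot all four groups in deeper wells too.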